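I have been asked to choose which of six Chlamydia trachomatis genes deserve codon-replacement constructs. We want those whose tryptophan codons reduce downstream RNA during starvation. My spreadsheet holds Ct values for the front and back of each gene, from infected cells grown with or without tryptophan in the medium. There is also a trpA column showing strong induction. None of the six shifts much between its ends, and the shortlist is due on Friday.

These numbers arise from RNA that was made and survived on each side of the codons. The back end should fall when charged tRNA gets scarce enough to stall ribosomes, exposing the message to termination or decay. Host cells may supply enough tryptophan to prevent that. The explanation is unproven, but medium alone can give hundredfold trpRBA induction and persistence without polarizing ytgCR. My trpA column therefore gives me no grounds to discard any candidate.

Before ranking, I need fresh RNA from cultures given 120 µM indolmycin in tryptophan-free medium at 8–28 hours after infection, with vehicle and replete partners. I will first check that ytgD:ytgA drops relative to replete cultures. Then I will calculate 2^(Ct5′ − Ct3′) for each candidate, divide by its replete value, and shortlist reproducible decreases, provided tryptophan-free groEL_1 stays level. Interferon-gamma will supply confirmation.

The treatment difference is known from just one gene, so all six could still be negative. On Friday I will report them as unresolved and recommend holding the construct order.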